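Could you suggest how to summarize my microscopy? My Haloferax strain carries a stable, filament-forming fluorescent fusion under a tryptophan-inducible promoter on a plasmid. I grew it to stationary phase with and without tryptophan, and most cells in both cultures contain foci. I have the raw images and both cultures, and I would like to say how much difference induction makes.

Measure spot number, size and background-subtracted intensity at identical, unsaturated settings. A little leaked protein probably makes a visible spot, so counting positive cells can hide a roughly tenfold brightness difference. Expect several small, dim spots without tryptophan and one large, bright focus with it.

Then dilute each culture into fresh medium, keeping its tryptophan level, and image at 0, 6, 12 and 18 hours. Uninduced spots should clear by about 12 hours. Bright foci that persist are probably aggregates, so reduce or shorten induction. These expectations rest on one fusion, so trust your own measurements.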